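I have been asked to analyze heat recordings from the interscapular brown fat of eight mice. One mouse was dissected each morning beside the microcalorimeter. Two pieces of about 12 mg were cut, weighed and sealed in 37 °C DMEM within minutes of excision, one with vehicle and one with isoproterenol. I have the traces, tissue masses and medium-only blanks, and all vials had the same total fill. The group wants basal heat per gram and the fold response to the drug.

Before I divide by a baseline, I want to know whether handling could have lowered it. That happens when explants spend hours on ice waiting for a shared run. Brown fat can then lose up to about half its basal heat while still reaching its usual stimulated output, which exaggerates the fold response. Tissue facing such a wait belongs in DMEM at 37 °C, for six hours at most.

These pieces went from mouse to warm assay medium within minutes. They were never stored or chilled, so they already are fresh tissue. There is no holding effect to test, and the ordinary analysis is right.

I will exclude the first 45 minutes or so for equilibration and choose one window for all traces, ending before any cumulative curve flattens. For each vial, I will subtract that morning's blank heat and divide by tissue mass in grams. The vehicle piece gives the basal value, and the isoproterenol value divided by it gives that mouse's fold response. I will report both across the eight mice, with confidence intervals.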